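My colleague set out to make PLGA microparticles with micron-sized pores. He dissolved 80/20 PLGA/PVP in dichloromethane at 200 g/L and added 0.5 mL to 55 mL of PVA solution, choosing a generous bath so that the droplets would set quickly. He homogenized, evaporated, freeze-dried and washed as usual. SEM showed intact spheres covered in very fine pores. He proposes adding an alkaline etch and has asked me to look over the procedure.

The usual reasoning is to keep dichloromethane below saturation so that droplets harden before the PVP escapes, but this supplies too little oil for large pores. The bath saturates at roughly 1–1.5% v/v, whereas this blend needs about 2–2.5%. His ratio is 0.9%, where submicron pores are to be expected. Etching is unlikely to make up the difference, and extending it to five minutes can destroy the cores.

I recommend remaking the particles with 0.02 × 55 mL, or 1.1 mL, of the same solution. He should not assume that further increases will help, since pores dwindle or disappear from 3%, just 1.65 mL in his bath.

The basis for this window is slim, and his mixing and evaporation conditions could move it. He should therefore prepare 1.5%, 2%, 2.5% and 3% side by side, size the pores on several particles from each by SEM, and confirm by FTIR that the PVP has washed out. Once the ratio is right, a higher PVP fraction or a brief etch can enlarge the pores further.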